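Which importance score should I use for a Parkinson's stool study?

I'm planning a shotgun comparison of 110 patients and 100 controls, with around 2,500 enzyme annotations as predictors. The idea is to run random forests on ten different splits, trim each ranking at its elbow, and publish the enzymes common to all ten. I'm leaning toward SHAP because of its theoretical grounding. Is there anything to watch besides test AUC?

The words that jump out are "common to all ten," especially with enzyme annotations. When gut microbiome rankings are trimmed at the elbow and then intersected, SHAP leaves a shorter list than Gini importance. For functional profiles, it often leaves nothing after the very first cut, while Gini still has candidates. Test AUC doesn't differ significantly, so you could have a respectable classifier and no enzymes to publish.

Use Gini, which scikit-learn exposes as `feature_importances_`. Make your ten splits 80/20, grow 20 forests per training set, and take each enzyme's mean score. Plot the means in descending order and retain whatever lies above the elbow. Retrain on those enzymes and repeat, stopping by round five and logging the lists and median AUC as you go. Most of the trimming happens immediately.

From the round with the highest median AUC, publish three tiers: selected ten times, at least eight times, and at least once. Show the full model's AUC alongside. Pruning helps with annotations, but it can hurt if you later try species.

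Not every lab gets the same result from Gini versus SHAP, so test it on your table. Score the first-round forests both ways and count the ten-out-of-ten enzymes. Do that at each score's elbow, then again with the same number taken from each ranking. Also confirm that Gini's additions aren't simply the columns with the most distinct values, which it favors.

Should even Gini leave a tiny list, fit a forest to only the enzymes discarded since round one. If that still predicts held-out samples well, an earlier round's list is the first thing to try.

Call the enzymes candidates, since getting more of them doesn't show they're real. Provided your comparison doesn't point the other way, go with Gini.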